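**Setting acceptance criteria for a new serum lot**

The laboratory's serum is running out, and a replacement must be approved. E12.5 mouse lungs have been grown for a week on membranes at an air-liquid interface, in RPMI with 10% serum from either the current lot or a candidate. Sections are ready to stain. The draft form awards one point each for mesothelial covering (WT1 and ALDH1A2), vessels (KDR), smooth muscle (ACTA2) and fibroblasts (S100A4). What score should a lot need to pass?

Fix the form before choosing a pass mark, because it could reject good serum. After a week in these conditions, WT1 and ALDH1A2 cannot be expected to outline even a healthy explant, including its air-facing side. Both are affected, so accepting either stain is no safeguard. KDR is also unreliable, although vessels remain detectable with EMCN.

1. Suspend the mesothelial point. Unless your controls validate the markers, enter "not assessable" and calculate no surface coverage.
2. Stain independent current-lot explants of the full culture age with every proposed marker. Include uncultured E14.5 lung, processed identically, in the same run. A proper WT1 and ALDH1A2 outline there, with failure in the explants, points to an effect of culture.
3. Retain only markers that consistently label the expected structures in those explants. Try EMCN for vessels, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix. S100A4 can serve for fibroblasts, but do not demand its complete in vivo pattern.
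4. Write on the form that missing, patchy or misplaced WT1 or ALDH1A2 is not in itself evidence of bad serum or rough handling.
5. If mesothelium matters to the planned work, fix cultures at intervals from explantation to see whether the markers hold earlier, or validate an independent lineage label. Use uncultured lungs for mesothelial questions that do not require culture.
6. Set a provisional pass mark from the retained markers, then have someone score current-lot explants blind. If these fail, revise the criteria or remove the marker responsible before judging any candidate.

The evidence for these marker failures is limited and qualitative. Their onset, extent and cause are unknown, as is whether mesothelial cells disappear or change identity. Repeat the validation if you shorten the culture or change the medium.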